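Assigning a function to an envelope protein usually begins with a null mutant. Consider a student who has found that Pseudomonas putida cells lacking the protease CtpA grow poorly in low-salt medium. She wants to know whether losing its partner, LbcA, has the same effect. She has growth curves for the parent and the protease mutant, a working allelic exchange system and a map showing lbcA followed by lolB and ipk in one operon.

Choose the allele by checking what lies downstream and what has worked in relatives. Here both following genes are essential. In P. aeruginosa, lbcA has resisted in-frame deletion, yet it can be replaced by aacC1 transcribed in the operon's direction. The student should start with that design.

An intact reading frame does not guarantee downstream expression, because the deleted DNA may contain a promoter or stabilize the RNA. When essential products fall too low, only wild-type segregants survive, and a dispensable gene looks indispensable.

She should include the cassette's promoter, omit any terminator and spare the ribosome-binding site and start codon of lolB. After counterselecting in the presence of gentamicin, she must confirm that neither vector nor intact lbcA remains. The cassette is then kept, since excision would remove a promoter the strain may need.

Both that mechanism and its extension to P. putida are inferences. She should therefore compare downstream transcripts with the parent's, and credit a low-salt defect to lbcA only if that gene alone corrects it in trans.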